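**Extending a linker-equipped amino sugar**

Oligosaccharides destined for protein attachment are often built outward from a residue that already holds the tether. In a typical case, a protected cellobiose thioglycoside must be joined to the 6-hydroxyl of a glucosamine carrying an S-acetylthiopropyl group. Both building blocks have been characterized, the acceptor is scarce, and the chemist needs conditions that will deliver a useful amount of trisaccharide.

Activate the donor before introducing this acceptor. Adding promoter to the combined partners can give almost no trisaccharide, probably because the thioester also reacts.

Treat the donor in dry dichloromethane over sieves at −78 °C with AgOTf (3 equivalents), then p-toluenesulfenyl chloride (1.0 equivalent, never more). Once TLC shows no donor, add the acceptor (0.9 equivalent), warm to −20 °C over an hour and quench with diisopropylethylamine. With the promoter already spent, yields near 70% are possible. Evidence is limited, so confirm the yield and an intact thioester on a small scale.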